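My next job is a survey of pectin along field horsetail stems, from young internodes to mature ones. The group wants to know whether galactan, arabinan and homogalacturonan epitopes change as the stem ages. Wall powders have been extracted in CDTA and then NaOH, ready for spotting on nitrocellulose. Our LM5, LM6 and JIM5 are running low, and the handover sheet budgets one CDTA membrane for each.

CDTA membranes alone will not answer this. In horsetail, galactan and arabinan signals can peak in NaOH, and some tissues put a smaller but useful part of their JIM5 signal there too. Spikemosses go further, releasing even homogalacturonan mainly in alkali. A fading CDTA spot along my stems might only mean that pectin gets harder to extract.

The horsetail evidence is tentative, so I will spend a little antibody on both extracts from young and mature internodes. All three probes go on both, including JIM5, which can detect homogalacturonan even after 4 M NaOH. Adding LM19 will show whether it misses de-esterified material.

Using unsaturated spots from equal starting wall mass, I will divide each NaOH signal by the sum of the CDTA and NaOH signals. Only a value consistently near zero would justify skipping NaOH for that antibody. Otherwise I will spot both extracts on the same membrane throughout. If old internodes still look depleted, I will check sugars in the powder, extracts and residue, and label sections.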